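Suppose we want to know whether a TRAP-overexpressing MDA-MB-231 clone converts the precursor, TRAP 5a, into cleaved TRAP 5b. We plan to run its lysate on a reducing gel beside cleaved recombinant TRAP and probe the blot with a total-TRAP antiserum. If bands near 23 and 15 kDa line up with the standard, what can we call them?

Start from what produces each signal. A total-TRAP antiserum binds both isoforms, so identification needs a second clue. In micrographs, that clue is often absent staining for the precursor's loop. But MDA-MB-231 cells show vesicles with total-TRAP staining and no loop staining even when blots detect no 5b, so such images require a precursor-only control.

On your gel, the second clue is size. Cleavage cuts the chain, reduction separates the pieces, and each runs ahead of the intact precursor. No step relies on a missing loop signal. Assign the bands matching the standard to TRAP 5b.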